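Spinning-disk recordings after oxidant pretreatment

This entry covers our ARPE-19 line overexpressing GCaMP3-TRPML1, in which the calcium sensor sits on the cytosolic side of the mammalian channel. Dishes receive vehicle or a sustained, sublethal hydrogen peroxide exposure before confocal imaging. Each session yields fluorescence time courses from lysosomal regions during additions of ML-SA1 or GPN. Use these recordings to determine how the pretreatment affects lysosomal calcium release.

1. Give each probe its own sister dish, in calcium-free medium with 1 mM EGTA. This prevents calcium entry and stops one stimulus from spending the other's store. Choose an ML-SA1 dose that saturates neither channel nor sensor, or an increase will be invisible.

2. Calculate each probe's ratio as (treated peak − treated baseline) / (vehicle peak − vehicle baseline). Match sensor expression between groups, since it also affects brightness.

3. Judge both ratios together, and never predict ML-SA1 from GPN alone. This step decides the conclusion. GPN approximates the reserve, but agonist-driven release is proportional to channel number × open probability × driving force. Persistent oxidation can spend part of the reserve while boosting opening enough to give a taller peak, even at this line's expression level. Thus, reduced GPN with increased ML-SA1 suggests tonically active TRPML1. If both decrease, depletion is likely and sensitization remains possible, especially with nearly empty stores. If ML-SA1 alone decreases, consider channel loss or inhibition.

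4. Verify with whole-endolysosome patch clamp, because the pipette solution removes store content as a variable. Basal current should grow in this line, and agonist-evoked current should grow in parental cells. Imaging only infers the leak, and GPN signals may include ER calcium.

5. Establish oxidant dependence using 5 mM N-acetylcysteine and, separately, the agonist-responsive but oxidant-insensitive zebrafish TRPML1.1. Either should largely prevent the extra basal current. Their support comes from electrophysiology, so check their performance in imaging yourself. Allow for a higher inhibitor dose, such as 50 μM ML-SI3, because oxidant-activated channels can be harder to block.

6. Examine lysosomal pH and acute drug addition, since either could alter the signal by another route. This is particularly relevant if you substitute the protonophore CCCP. LysoTracker may overlook small pH changes.

Do not expect this enhancement from TRPML2, TRPML3, TPC2 or constitutively open TRPML1.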